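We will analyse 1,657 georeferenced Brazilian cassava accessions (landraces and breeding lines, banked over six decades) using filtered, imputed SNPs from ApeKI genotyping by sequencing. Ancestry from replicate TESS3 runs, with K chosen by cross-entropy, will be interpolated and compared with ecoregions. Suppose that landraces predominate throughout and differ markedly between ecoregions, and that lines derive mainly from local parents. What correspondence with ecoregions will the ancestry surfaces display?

TESS3 estimates ancestry from genotypes while encouraging nearby samples to resemble one another, so the outcome depends mainly on whether your coordinates reflect where the genetic material comes from. Breeding lines could weaken that link if they are mapped to research stations, as could cuttings moved over six decades. To erase the pattern, though, displaced material would have to dominate substantial areas. With landraces predominating everywhere and lines bred mainly from local parents, I would expect only local anomalies. The marked regional differences you posit also mean that exchange has not homogenised the crop.

Clonal propagation raises another possibility. A popular cassava variety may have been banked repeatedly under different names, and a large set of duplicates or close relatives can claim its own ancestry component and raise the preferred K. That could subdivide a region or create a small hotspot, but it is unlikely to overwhelm strong regional differentiation. Collapsing near-identical genotypes will show whether any component has this origin.

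Spatial smoothing and interpolation can also make weak structure look geographically tidy. Here the differentiation is real by assumption, and genome-wide SNPs should carry ample signal to recover it. Smoothing will mainly soften boundaries and fill poorly sampled areas with values that deserve less confidence.

You should therefore see clear, broad correspondence with ecoregions, with different ancestry components peaking in different regions and breeding lines mostly sharing the ancestry of nearby landraces. Expect gradients and admixture at the borders, and do not expect K to equal the number of ecoregions, since a diverse region may hold several components. The agreement would reflect real geographic structure in the germplasm, although it would not by itself distinguish ecological adaptation from distance and the history of farmer exchange.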